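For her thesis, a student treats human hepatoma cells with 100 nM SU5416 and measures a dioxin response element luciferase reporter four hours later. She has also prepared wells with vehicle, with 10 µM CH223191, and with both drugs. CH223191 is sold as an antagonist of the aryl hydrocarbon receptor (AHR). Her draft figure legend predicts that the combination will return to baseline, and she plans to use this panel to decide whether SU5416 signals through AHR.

A hasty answer would endorse her prediction, then misread a persistent signal as AHR independence.

Question 1. What should the legend predict?

The combination should sit near SU5416 alone. CH223191 inhibits some ligands well but SU5416 poorly, and 100 nM may already saturate the receptor. A hundredfold excess accounts for neither fact. Support for this comes only from short hepatoma assays, and other laboratories report mixed results, so she must check her own line.

Question 2. How does she check?

She varies the antagonist at fixed SU5416, then varies SU5416, down to below its EC50, with and without 10 µM antagonist. Parallel wells with 1 nM TCDD test whether blockade works at all. She calculates retention as (combination − antagonist alone) / (agonist alone − vehicle). High retention throughout, with TCDD inhibited, suggests ligand selectivity.

Question 3. What would establish receptor dependence?

She should compare AHR-deficient cells with wild-type or restored cells, then confirm in cells lacking its partner ARNT. SU5416 needs both proteins, so either loss should remove the response.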